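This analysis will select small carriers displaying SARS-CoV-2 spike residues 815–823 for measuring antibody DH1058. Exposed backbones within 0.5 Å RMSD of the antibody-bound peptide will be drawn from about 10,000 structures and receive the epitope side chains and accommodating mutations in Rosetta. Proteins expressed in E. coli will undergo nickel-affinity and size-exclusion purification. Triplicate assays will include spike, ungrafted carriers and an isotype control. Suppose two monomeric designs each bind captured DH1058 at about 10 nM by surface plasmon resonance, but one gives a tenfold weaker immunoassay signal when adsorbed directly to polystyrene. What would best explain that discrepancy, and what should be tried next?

The signal depends on an epitope surviving design, purification, coating and washing, so each step is a possible place to lose it. At the design stage, the carrier could hold residues 815–823 in a distorted shape. To explain this result, however, distortion would have to weaken one design substantially more than the other. Both were matched within 0.5 Å of the bound peptide and both bind at about 10 nM, which makes that explanation unlikely.

During expression and purification, protein could be truncated, misfolded or aggregated. Nickel affinity and size exclusion remove much of this material, and a large inactive fraction would have worsened the apparent affinity, because the carrier is the soluble analyte in the resonance experiment. Both preparations therefore probably reach the plate in comparable condition.

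Coating is where their paths can separate. Protein may remain in solution and be discarded, attach weakly and leave during detergent washes, land with its epitope against the plastic, or unfold on the surface. A small carrier has little spare surface for attachment, and differences in charge, hydrophobic patches and stability can readily change the accessible epitope tenfold. Afterwards, both designs meet the same antibody, conjugate and substrate. Different dissociation rates could affect retention during washing despite equal affinities, but bivalent IgG binding should soften that effect, and the existing sensorgrams can show whether the rates differ much.

The best explanation is therefore that adsorption leaves less intact, accessible epitope for the weaker design. Both should next be presented through a tag remote from the graft, preferably a single biotin on streptavidin plates, and DH1058 titrated at matched loading with the same controls. An anti-His measurement on directly coated wells would help distinguish poor retention from masking or unfolding, although tag accessibility can also vary. Capture should largely close the gap, in which case both designs remain usable in that format.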